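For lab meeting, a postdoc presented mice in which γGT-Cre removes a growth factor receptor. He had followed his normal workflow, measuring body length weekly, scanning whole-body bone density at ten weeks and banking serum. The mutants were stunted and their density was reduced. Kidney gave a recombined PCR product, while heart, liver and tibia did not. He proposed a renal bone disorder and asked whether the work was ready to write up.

A recombined band appears when sampled cells, or their ancestors, have at some time contained active Cre. Even brief embryonic activity leaves a permanent mark on a lineage. The tibia descends from lateral plate mesoderm, whereas vertebrae descend from somites and the cord from neural tube, and γGT-Cre can mark the spine without marking long bone. His panel thus omits a structure that contributes to both readouts. I recommended the following work, with the first item taking priority.

1. Test lumbosacral spine alongside separate samples of kidney cortex, long bone, intestine and endocrine organs. Split vertebrae from cord where possible, and include tail vertebrae.
2. Use several mice, including any that are deformed. Screen for germline deletion in ear or muscle, because a tail band might be regional.
3. Score tails from birth, radiograph spines regardless of outward appearance, and give malformation frequencies by genotype. Focal defects present at birth point toward development, especially if they resemble known effects of losing this receptor in neural or skeletal tissue.
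4. Present limb length and density apart from spinal and whole-body values. Wedging and fusion can shorten the trunk and raise or lower projected density, so a positive spine puts his current readouts in doubt. Changes in the unrecombined tibia, supported by serum minerals and hormones, would be stronger evidence.
5. Map any spinal recombination with a reporter in embryos and adults, and determine whether those cells express the receptor.
6. Repeat with an independent or adult-induced proximal tubule driver. If the defect vanishes despite similar renal dysfunction, suspect an extrarenal or developmental origin. Any null/flox cross also needs Cre-negative null/flox controls.

The link between spinal excision and deformity is inferred from limited evidence, and renal effects could exist alongside local ones. If he writes now, he must list the tissues tested and leave axial deletion explicitly open.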